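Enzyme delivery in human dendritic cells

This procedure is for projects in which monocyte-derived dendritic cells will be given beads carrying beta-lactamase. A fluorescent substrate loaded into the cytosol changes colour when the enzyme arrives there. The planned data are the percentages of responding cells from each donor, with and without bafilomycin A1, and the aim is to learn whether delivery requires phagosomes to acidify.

A single drug is being trusted here to keep phagosomes neutral. In mouse MutuDC cells, 0.5 µM bafilomycin permits slight acidification and saporin escape, while ammonium chloride abolishes the escape readout. Laboratories disagree, and the pattern needs checking with human cells and this cargo.

1. Run vehicle, bafilomycin and ammonium chloride together, since bafilomycin alone could suggest pH independence prematurely.
2. Follow acid-sensitive pHrodo beads in single-bead cells throughout the assay. Include standards clamped with ionophores at neutrality and about pH 6.5, which must be distinguishable if you are to detect a mild drop.
3. Start with the least ammonium chloride that flattens the signal. Confirm that enzyme release and substrate cleavage still work, because either failure would mimic blocked escape.

Why the drugs disagree is not established. Mild acidity may trigger escape, or ammonium chloride may act through swelling, trafficking or cargo release. The steps are the same either way, but a block by ammonium chloride cannot prove that acid is required.

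If delivery persists at verified neutrality, record acidification as dispensable within assay sensitivity. If it persists with a mild drop, record only that strong acidification is unnecessary.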